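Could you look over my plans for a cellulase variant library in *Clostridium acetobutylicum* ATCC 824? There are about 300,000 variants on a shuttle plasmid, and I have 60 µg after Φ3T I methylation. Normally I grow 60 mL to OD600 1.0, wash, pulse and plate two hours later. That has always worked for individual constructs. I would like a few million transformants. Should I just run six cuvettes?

Your harvest at OD600 1.0 is what stands out. Such cells typically give a few thousand transformants per microgram, so all your DNA would not cover the library even once. Collect them much younger. With the procedure below, a gain of around a thousandfold is possible.

1. Set up overnight serial dilutions in 2×YTG, anaerobically at 37°C. Transfer 10 mL of one that is still growing strongly into 310 mL.
2. **Stop at OD600 0.2–0.25.** This is the central change. For more cells, grow a larger volume.
3. Spin in six tubes at 5,000 × g and 4°C for 10 minutes.
4. Wash each pellet with 40 mL, then 15 mL, of ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4). Combine into two tubes before the final spin.
5. Resuspend in 1.6 mL altogether, or 1/200 of the culture volume, and add DMSO to 10%. This supplies two or three pulses.
6. Use the cells now, or freeze at −80°C and thaw for 20 minutes on ice. They reportedly keep for eight weeks, which you should confirm.
7. Chill 590 µL with at least 10 µg of methylated DNA in a cold 4 mm cuvette for two minutes. Pulse at 2.0 kV, 25 µF and infinite resistance.
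8. Add 1 mL of warm 2×YTG, move into a further 9 mL and allow at least four hours at 37°C.
9. Pellet at room temperature, take up in 0.5 mL and count tenfold dilutions on selective clostridial growth medium, as neat samples may form lawns.

Rehearse with empty vector, because the evidence is thin and other labs' experience is mixed. Calculate colonies ÷ (µg DNA × fraction of the transformation plated). If you remain near 10³, recheck harvest density and methylation. Leave a coverage margin too, since division during recovery can inflate counts.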